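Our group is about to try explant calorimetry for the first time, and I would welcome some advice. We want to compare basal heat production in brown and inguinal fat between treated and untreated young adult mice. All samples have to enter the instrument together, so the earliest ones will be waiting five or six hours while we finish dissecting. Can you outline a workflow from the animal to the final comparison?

Transfer each freshly weighed explant directly into DMEM at 37 °C, and leave it at that temperature until loading. Basal heat is largely maintained this way, whereas six hours on ice lowers it in both brown and inguinal mouse fat.

People chill tissue to prevent rundown, often in the mitochondrial preservative BIOPS, yet brown fat stored like that for six hours comes out with around half its basal output, even after equilibrating in assay medium. The loss is easy to miss because isoproterenol still produces a large response.

1. Have high-glucose DMEM with GlutaMAX, HEPES and 1% BSA warm before you begin.
2. Trim brown fat to about 4–22 mg and inguinal fat to 40–175 mg, then weigh and immerse.
3. Load the whole set in DMEM, with some vessels containing medium alone.
4. Allow 30 minutes to equilibrate and 15 more to stabilize before recording.
5. Subtract the medium signal and compare treatments within each depot as absolute output per gram.

Book the instrument for no later than six hours after your first dissection, and size the day's cohort to fit.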